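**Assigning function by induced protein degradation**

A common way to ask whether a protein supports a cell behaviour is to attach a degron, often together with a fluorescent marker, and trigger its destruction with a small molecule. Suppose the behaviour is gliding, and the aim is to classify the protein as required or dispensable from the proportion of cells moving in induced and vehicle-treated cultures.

Compare the uninduced line with its untagged parent in the same assay, giving both vehicle and inducer over at least three biological replicates. Confirming depletion cannot replace this step. In a Toxoplasma CDPK2A line, a fluorescent degron lowers baseline gliding and erases the auxin response, which is visible with an HA degron. Other targets must be checked individually. If a line starts impaired and responds no more than its parent, withhold the word "dispensable". For a new gliding experiment that needs no fluorescence, choose a short epitope and include the parent.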